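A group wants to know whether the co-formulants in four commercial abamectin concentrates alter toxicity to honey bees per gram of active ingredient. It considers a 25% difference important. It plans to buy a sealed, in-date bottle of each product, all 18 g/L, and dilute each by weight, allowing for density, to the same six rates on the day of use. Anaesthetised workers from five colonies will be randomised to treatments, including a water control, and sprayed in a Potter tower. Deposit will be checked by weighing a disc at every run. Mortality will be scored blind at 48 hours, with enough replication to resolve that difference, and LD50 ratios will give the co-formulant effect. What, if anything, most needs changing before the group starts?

The group wants toxicity per gram of abamectin, so each LD50 depends on both a mortality count and a dose. The counts look well protected. Randomisation spreads colony differences, scoring is blind, and anaesthesia is shared across treatments, with the water control revealing handling deaths.

The 48-hour reading deserves a thought. At six hours, it would largely reflect how quickly each formulation penetrates, while after ten days, background deaths could blur the comparison. Abamectin can kill slowly, but I would expect two days to capture much of the acute response, and it is a fair endpoint if named. Likewise, rates that killed almost none or almost all would hide differences, but six rates should be enough to span the informative middle.

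Now follow the dose backwards. Weighing the disc establishes how much liquid landed. Diluting by weight, with density allowed for, establishes how much concentrate was in that liquid. Fresh preparation limits breakdown. But the final conversion, from concentrate to grams of abamectin, rests entirely on the printed 18 g/L.

That figure is nominal. Manufacturing tolerances for such dilute products are commonly around 15% either way, and a seal and expiry date do not make it exact. Suppose one bottle holds 16 g/L and another 20 g/L. Both could be acceptable products, yet the second would appear 25% more potent with no co-formulant effect at all. The same mismatch could also cancel a real effect.

If the group cared only about threefold differences, this would hardly matter. At 25%, the possible error is as large as the signal. More bees cannot remove it, because every replicate of a product comes from the same bottle.

Before spraying, I would have the abamectin in each of the four bottles measured by liquid chromatography against a certified standard, to within a few percent, and calculate all doses from those values. The ratios will then compare the formulations with one another, although an effect shared by all four would remain invisible. I cannot say that these particular bottles differ, but I am confident that this is the most valuable change.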